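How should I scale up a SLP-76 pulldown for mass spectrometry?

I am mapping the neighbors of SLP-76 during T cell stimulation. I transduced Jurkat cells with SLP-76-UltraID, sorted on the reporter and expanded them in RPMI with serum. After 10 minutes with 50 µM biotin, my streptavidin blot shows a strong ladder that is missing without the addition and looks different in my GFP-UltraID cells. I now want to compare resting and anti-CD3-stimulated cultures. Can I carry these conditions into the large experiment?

Yes, use the same conditions. The T cells to worry about are primary human ones that have been activated and expanded. In those, a brief pulse may produce nothing detectable, and a sensible starting point is 500 µM biotin for 16 hours. You have a cell line, and your blot already shows labeling that depends on both the added biotin and the bait. Extending it to hours would mix early signaling with everything that follows and might raise the background.

Here is how to run it.

1. Grow the bait and GFP-fusion lines side by side in their usual medium, and confirm that they express similar amounts of fusion protein. Bring along untransduced Jurkat cells to show what binds the beads regardless of the enzyme.

2. Divide each line into resting and stimulated groups at equal density. Prepare at least three independent replicates, and include samples without added biotin.

3. Decide which 10 minutes of the response interest you. Add biotin to 50 µM at the start of that interval, hold the cells at 37°C, and time the resting samples identically.

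4. When the 10 minutes are up, dilute into ice-cold PBS and spin in the cold. Wash several times, since any free biotin carried into the lysate will occupy streptavidin.

5. Lyse and save some input from every sample. Blot a portion to confirm that labeling survived the change of scale, and keep the rest for measuring total protein abundance.

6. Load equal amounts of protein onto streptavidin beads, wash, digest and submit the peptides.

7. Compare the bait with the GFP fusion within each stimulation state before comparing the states. Check that an established partner such as GADS is enriched, and give priority to hits that recur across replicates.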